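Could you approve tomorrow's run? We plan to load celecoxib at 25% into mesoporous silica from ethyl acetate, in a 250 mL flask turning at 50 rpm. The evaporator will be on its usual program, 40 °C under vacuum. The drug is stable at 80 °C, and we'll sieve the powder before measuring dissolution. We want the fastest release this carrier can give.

Your drying step is also your loading step, so its conditions may shape the product. When a solution is concentrated cool, it usually saturates early, and solute can crystallize before a carrier takes it up. Here that would leave slowly dissolving celecoxib crystals, and you would underrate the silica. For this drug it is only a suspicion.

With fenofibrate, though, atmospheric boiling gives markedly faster release than your program does, probably because hot solvent keeps the drug dissolved as it enters the pores. So add a second flask at the same loading. Boil it vented at 77 °C until no liquid shows, and only then dry it below 10 mbar for 30 minutes. Compare both powders by diffraction, calorimetry and two hours of non-sink dissolution. If the hot one releases faster, adopt that method before adjusting solvent or loading.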